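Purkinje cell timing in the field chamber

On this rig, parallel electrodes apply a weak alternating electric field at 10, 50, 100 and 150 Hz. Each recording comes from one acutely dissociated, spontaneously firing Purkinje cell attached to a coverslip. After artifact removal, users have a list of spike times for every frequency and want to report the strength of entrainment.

1. Note that the cell is isolated. In an intact cerebellar circuit, differently oriented cells can feed a shared target on opposite half-cycles, making its phase vectors cancel. This cell has one orientation and no inputs, so proceed with the usual measure.
2. Assign each spike its field phase θ and view the histogram as a routine quality check.
3. Report ordinary vector strength, |mean(exp(iθ))|, per cell and frequency, since the field favors one part of the cycle.
4. Establish chance using false periods unrelated to the stimulus or its harmonics, because regularly timed spikes are not independent.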